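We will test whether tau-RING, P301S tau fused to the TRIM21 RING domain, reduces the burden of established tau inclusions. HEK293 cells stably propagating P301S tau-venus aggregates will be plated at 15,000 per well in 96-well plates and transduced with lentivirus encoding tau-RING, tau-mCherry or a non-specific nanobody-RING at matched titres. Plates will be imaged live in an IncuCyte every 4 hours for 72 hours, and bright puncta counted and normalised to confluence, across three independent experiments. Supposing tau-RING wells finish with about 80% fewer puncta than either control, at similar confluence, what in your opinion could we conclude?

I'll start with what the added materials could do besides recruiting degradation machinery. Lentivirus, producer medium and any polybrene can stress cells, but all arms receive them, and similar confluence argues against enough death or detachment to explain a fivefold difference. The plastic and illumination are shared too, so neither settling nor bleaching should single out tau-RING. The nanobody-RING arm covers general effects of an extra ligase domain.

The tau portion deserves more thought, because it enters the aggregates. Could it dilute their venus or cap growing fibrils, taking puncta below threshold without removing anything? Tau-mCherry should also incorporate and dilute the label, and mCherry can even dim nearby venus through energy transfer, which would work against the observed difference. The fusions needn't behave identically, but passive interference would have to be far stronger with the small RING tag to produce an 80% gap. That seems unlikely, whereas activation of clustered RING domains on a fibril is a natural explanation.

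Then I wonder whether ubiquitination might just break inclusions into invisible fragments that still seed. Some transient fragments are plausible. To explain the result, though, most inclusions would have to fragment and stay small in cells that keep supplying tau-venus and normally grow seeds into puncta. A sustained decline makes fragmentation alone an unlikely account, although imaging cannot exclude residual seeds.

I would conclude that tau-RING substantially reduces the burden of visible tau inclusions in cells with established aggregation, in a way that needs both the tau and RING portions, most likely through targeted degradation. Since these cells divide, I'd use the time course to see whether existing puncta disappear as well as fail to be replenished. Insoluble tau blots and lysate reseeding would be needed for the further claim that aggregated, seed-competent tau has been eliminated.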